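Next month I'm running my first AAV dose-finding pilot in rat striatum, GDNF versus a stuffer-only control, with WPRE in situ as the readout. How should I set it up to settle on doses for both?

I'd choose the GDNF dose first, then give the control at the same vector genome dose. Don't adjust the control until its WPRE signal matches. Expect weaker, punctate signal from the stuffer and filled cells with GDNF, probably because RNA without an open reading frame stays in the nucleus or decays faster. Matching brightness could therefore overdose the control and cause gliosis. Check that it carries a promoter and WPRE and has a similar genome length.

Titer both lots together by ddPCR against a shared sequence. A reasonable starting range is 3e8, 1e9, 3e9 and 1e10 vg per striatum, depending on capsid and promoter. Use four rats per dose, with the control at the top two doses and a vehicle group. Inject unilaterally, since GDNF can affect the opposite side.

In adults, try 2 to 3 µl at 0.25 µl/min, around AP +0.7 and ML 3.0 mm from bregma and 5.0 mm below dura. Wait five minutes before withdrawing. Keep the volume constant, and include 0.001% Pluronic F-68 to limit losses to plastic.

Collect at four weeks and use WPRE in situ to map both vectors' striatal coverage. Set a threshold against uninjected tissue that captures isolated puncta, outline the territory containing labeled cells across serial sections, and divide by striatal area. Stain adjacent sections for GDNF, TH, Iba1 and GFAP, including the nigra. If you can, add three rats per group for fresh punches, measuring GDNF by ELISA and vector DNA by ddPCR. DNA is your fair comparison of delivery, and spare fixed sections can supply it if animals are limited. Include an RNase-treated section too, because the probe can also detect vector genomes.

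Take the lowest dose that covers your target consistently without inflammation or weight loss relative to vehicle. More isn't necessarily better, as excess GDNF can downregulate TH and cause aberrant sprouting. If the control causes inflammation at that dose, check endotoxin and empty capsid content before lowering both doses together.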